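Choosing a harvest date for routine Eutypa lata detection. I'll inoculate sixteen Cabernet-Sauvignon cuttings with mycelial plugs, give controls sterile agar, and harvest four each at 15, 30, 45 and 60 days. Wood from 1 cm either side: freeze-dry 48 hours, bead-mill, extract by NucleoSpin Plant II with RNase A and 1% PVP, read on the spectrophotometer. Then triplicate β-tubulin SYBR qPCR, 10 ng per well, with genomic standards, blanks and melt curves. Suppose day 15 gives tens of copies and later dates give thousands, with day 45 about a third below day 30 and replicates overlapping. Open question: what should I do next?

Let's follow the fungal DNA from wood to well. Hyphae grow out from the plug, and some may eventually pass beyond our sampled centimetre, but that matters little for detection near the wound. Could we just be recovering inoculum? It might contribute to the tens of copies at day 15, but leftover material cannot explain a roughly hundredfold rise.

Freeze-drying preserves the DNA and milling releases it. Some stays in unbroken tissue or on the column, and that loss will vary between cuttings. Because we load 10 ng each time, losses shared by vine and fungal DNA largely cancel. RNase limits the RNA that would inflate the absorbance reading, while PVP and the column reduce phenolics that distort it or inhibit PCR. Residual differences could plausibly account for a dip of a third, but would need to be enormous and tied to harvest date to create the main rise.

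In the well, tens of copies leave little margin for a weakly colonized cutting, whereas thousands leave plenty. The day 45 dip amounts to only about 0.6 of a cycle, and with overlapping replicates it gives us no reason to infer fungal decline.

We should adopt day 30 for routine detection, provided all four cuttings are positive with the expected melt peak and the agar controls and blanks are negative. It is the earliest tested date with a comfortable signal, and waiting longer offers no evident gain. We can run the next batch with the same protocol, without chasing the dip.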